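How can a pollen sample score better than it really is? Software counts stained spots as viable grains, but some plants also yield stained blobs, probably cytoplasm squeezed from the grains, and these join the tally. Whenever appearance alone defines a category, unrelated objects can enter it.

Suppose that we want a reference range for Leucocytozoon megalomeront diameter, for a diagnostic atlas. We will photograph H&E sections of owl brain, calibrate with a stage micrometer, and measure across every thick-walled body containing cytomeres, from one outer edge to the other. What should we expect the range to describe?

Here too, appearance decides membership, so the sample may hold impostors.

| Pollen | Owl brain |
|---|---|
| Viable grain | Megalomeront |
| Stained blob | Vessel packed with ordinary meronts |
| Spot outline | Apparent capsule |

The range may therefore mix two things. Meronts usually under 50 µm can together be measured as one 300 µm parasite. Unlike blobs, these clusters can't be removed by size.

Before measuring, test whether the capsule is a vessel wall. Stain an adjacent section for smooth muscle actin, and seek lining cells, enclosed erythrocytes and branches. List structures with both actin and vascular anatomy separately, as clusters. Admit to the range only parasites that occupy one host cell with a central body, its greatly enlarged nucleus.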